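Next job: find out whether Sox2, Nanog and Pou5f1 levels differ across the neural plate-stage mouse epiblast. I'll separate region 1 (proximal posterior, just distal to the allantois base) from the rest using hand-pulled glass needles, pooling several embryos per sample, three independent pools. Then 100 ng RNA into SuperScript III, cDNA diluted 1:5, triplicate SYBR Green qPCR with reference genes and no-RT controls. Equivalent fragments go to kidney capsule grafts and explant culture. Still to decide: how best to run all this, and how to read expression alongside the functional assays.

If I got a misleading regional difference despite clean qPCR controls, I would suspect what went into the tube. Primordial germ cells cluster at the allantois base and express all three genes, so could they create a region 1 signal? There are only a few dozen at this stage, and my cut lies distal to them. Roughly, ten strays among several hundred cells would need about fifty times the surrounding expression to double a reading. Pou5f1 is still widespread in epiblast and Nanog persists posteriorly, so that seems unlikely. They could slightly lift a low Sox2 value, but hardly reverse the pattern.

I also wonder about adhering mesoderm and endoderm diluting the epiblast signal. Halving it would take about half the RNA coming from non-expressing cells, which consistent trimming should prevent, although some nascent mesoderm belongs to the streak region.

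I would go ahead as planned, staging by morphology, cutting to fixed landmarks and pairing region 1 with the remainder from the same embryos. I would keep RNA input equal, run pairs on one plate and compare normalised values across the three pools, adding Dppa3 as a cheap germ cell check. I expect relatively more Nanog and less Sox2 in region 1, with a smaller Pou5f1 difference. For grafts and explants, I would match fragment sizes and score three-germ-layer differentiation and sustained self-renewal, respectively. Agreement with expression would link those levels to potency without proving cause, while potency in tissue with little Nanog would suggest that high Nanog at dissection is unnecessary.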